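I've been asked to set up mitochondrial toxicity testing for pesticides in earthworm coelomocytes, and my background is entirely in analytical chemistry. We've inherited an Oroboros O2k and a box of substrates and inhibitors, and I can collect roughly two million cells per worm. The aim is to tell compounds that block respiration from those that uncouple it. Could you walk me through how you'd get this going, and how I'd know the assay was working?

Start with intact cells and reference compounds. Blockers lower oxygen consumption, whereas uncouplers raise it even after oligomycin stops ATP synthesis.

- Calibrate at air saturation and zero oxygen, at 20 °C, and measure background flux.
- Pool three to five worms per 2 ml chamber, washing cells in Lumbricus balanced salt solution. Aim for over 85% viability.
- Record baseline, add oligomycin (about 1 µM), titrate FCCP in 0.25 µM steps to maximum, then add rotenone and antimycin A (1 µM each).
- Titrate pesticides after oligomycin to detect uncoupling, and after FCCP to detect blockade, with solvent in the second chamber.

It's working when three independent pools show clear FCCP stimulation and roughly 80% inhibition by rotenone and antimycin. Add cells if signals are weak, and wash thoroughly with ethanol, because pesticides stick.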